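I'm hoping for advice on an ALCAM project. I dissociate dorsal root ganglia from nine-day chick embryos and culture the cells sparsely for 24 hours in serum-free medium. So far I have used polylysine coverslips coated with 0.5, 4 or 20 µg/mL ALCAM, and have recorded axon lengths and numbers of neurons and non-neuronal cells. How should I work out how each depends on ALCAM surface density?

You will need a surface on which cells have nothing to grip except ALCAM. Even under your conditions, glass supports substantial attachment and axon growth, probably through shed proteins, and dropping the polylysine will not cure that. Your coverslips may reveal effects on neuronal attachment or branching while concealing others. Results from different groups conflict, so check how your cells grow on plain glass, then follow these steps.

1. Obtain hexagonal arrays of roughly 5 nm gold dots on glass, made by block copolymer micelle nanolithography. Inspect every batch by electron microscopy.
2. Choose spacings that run from near the native membrane density down to failed attachment. Try 30, 55, 70, 85 and 140 nm. At one ALCAM per dot, density is 1.155 × 10⁶/d² with d in nanometers, or about 1,300 down to 60 molecules/µm².
3. Seal the glass between the dots with polyethylene glycol (PEG) silane. Take the most care here, since gaps let the background return.
4. Couple thiol-nitrilotriacetic acid to the dots and load it with nickel.
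5. Incubate overnight at 4°C with 1 µg/mL ALCAM ectodomain in PBS. Its His tag should be membrane-proximal, so that it points outward as on a cell.
6. Wash five times for 15 minutes and plate. Include PEG-only glass, bare glass and a laminin positive control.
7. Confirm that the PEG-only sample has essentially no cells, and that ALCAM staining, cells and axons all end where the pattern does.
8. Analyze your three readouts separately, because attachment can fall while axon length holds steady. Fill in extra spacings around any threshold or dip.

Do not judge success by whether axons outgrow those on glass. Growth against an empty background is what shows that ALCAM is sufficient. When comparing with your old coverslips, remember that orientation and uniformity have changed too. Albumin blocking is unproven as a shortcut, so trust it only if its ALCAM-free control stays without cells for all 24 hours.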